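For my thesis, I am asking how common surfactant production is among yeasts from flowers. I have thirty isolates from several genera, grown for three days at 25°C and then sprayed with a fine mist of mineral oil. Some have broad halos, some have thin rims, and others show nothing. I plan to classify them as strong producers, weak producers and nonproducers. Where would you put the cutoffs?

Hold off on cutoffs until you have checked what remains in the colonies. Yeast surfactants vary chemically, and some dissolve poorly in water. A thin or missing halo could mean that the compound barely moved, so your scheme might undercount producers. The size of that error is uncertain, and testing all thirty a second way will help you gauge it.

Prepare parallel plates from three independent cultures of each yeast, reserving one set for spraying. From the other, transfer each colony to 500 µL of sterile water and vortex for 10 seconds. Adjust to equal cell turbidity if needed. Lay 20 µL on smooth Parafilm and measure its width one minute later. Compare it with water, 1% SDS and a known nonproducer's extract, which reveals spreading caused by cells or medium.

Count reproducible spreading beyond the negative controls as activity, even without a halo. Grade halos and drops separately, and recheck yeasts on which they disagree. Reserve "no activity detected" for those negative in both, bearing in mind that water may recover very hydrophobic products incompletely.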